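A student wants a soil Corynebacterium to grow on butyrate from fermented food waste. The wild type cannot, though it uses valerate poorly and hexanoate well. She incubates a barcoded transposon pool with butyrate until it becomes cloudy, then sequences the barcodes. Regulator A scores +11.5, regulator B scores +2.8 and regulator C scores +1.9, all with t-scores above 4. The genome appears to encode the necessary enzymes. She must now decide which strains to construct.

**1. The usual approach is to delete only the top hit, which can leave a strain that hardly grows. Why?**

Fitness approximates log2(final abundance/initial abundance), centered so that a typical gene scores zero. When the typical mutant is not dividing, slow growth is enough for vast enrichment. Losing A might release substrate activation while another repressor still holds back oxidation. Because every mutant carries one disruption, the screen cannot show what losing both would do.

**2. How should she find a partner for A?**

She should screen valerate, hexanoate and a glucose control alongside butyrate. Every regulator with butyrate fitness above 1 and t above 4 remains a candidate, so both B and C count. Priority goes to one that scores strongly on a related acid but not on glucose, even if it ranks last on butyrate.

Next she should inspect adjacent operons and the known targets of homologs. A positively scoring regulator beside catabolic genes that score negatively in the same condition is probably their repressor. The best pair would release complementary steps. She should map those steps on the acids that the parent uses, since A mutants may swamp the butyrate pool and flatten other scores.

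**3. What should she build, and how should she choose among the strains?**

She should make in-frame deletions of A, the best-supported partner, and both, all in the first round. Unsupported hits can wait. Above all, the double must go ahead regardless of the singles, because a necessary partner can give no growth when deleted alone.

She should then compare the three with the wild type in replicated curves on each acid, judging lag, rate and final density and looking for trade-offs. Finally, she should measure each acid's disappearance from the food waste liquor. Sole-carbon tests remain necessary because another acid could induce butyrate enzymes.

Support for this strategy is narrow, and weak hits may often add nothing. If a single performs as well as the double, she should keep it.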